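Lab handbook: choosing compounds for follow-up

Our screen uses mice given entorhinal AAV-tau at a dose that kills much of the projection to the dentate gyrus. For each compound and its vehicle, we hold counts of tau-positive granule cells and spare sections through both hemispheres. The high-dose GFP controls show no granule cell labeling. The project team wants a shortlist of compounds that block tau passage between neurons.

1. Pair each count with entorhinal survival (100 × injected side / opposite side). Dying terminals may release AAV that transduces granule cells, so merely protective compounds can resemble transfer blockers.

2. Co-inject GFP and tau vectors, and compare with particle-matched GFP alone. Existing controls only test intact axons, whatever their dose. Downstream GFP appearing only with degeneration indicates nonspecific spread.

3. Check granule cells for transgene RNA and, after isolation, vector genomes, because evidence for release is indirect.

4. Call nothing a transfer blocker until then, since vector could explain every positive cell.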